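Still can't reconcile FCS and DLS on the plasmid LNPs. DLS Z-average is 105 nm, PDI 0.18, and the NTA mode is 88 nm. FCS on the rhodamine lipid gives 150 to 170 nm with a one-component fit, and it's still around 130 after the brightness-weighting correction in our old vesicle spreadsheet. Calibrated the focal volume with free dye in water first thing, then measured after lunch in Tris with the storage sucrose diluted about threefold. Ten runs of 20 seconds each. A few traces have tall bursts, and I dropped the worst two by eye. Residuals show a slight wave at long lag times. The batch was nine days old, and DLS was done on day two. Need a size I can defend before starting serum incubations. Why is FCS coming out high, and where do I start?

My best bet is a few aggregates, given the bursts and the wave at long lags. They could have formed since day two, so I'll start by running DLS and FCS on the same aliquot, in the same buffer. If DLS has risen too, I need a fresh batch.

The spreadsheet probably undercorrects as well. Premixed rhodamine-PE tends to track LNP volume, likely because the anionic dye is drawn inside with the cationic lipid during acidic mixing. FCS weights by brightness squared, which means diameter to the fourth power for vesicles but the sixth for a volume label. I'll redo the correction with both to see how much it matters, since plasmid particles may differ. With volume labelling, raw FCS should land near the Z-average, and only the number-corrected value belongs beside NTA.

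Sucrose adds a little. If storage is 10%, the diluted sample is about 10% more viscous than water, bringing 160 nm down to roughly 145. The morning calibration may also have drifted, so I'll redo it immediately beforehand and use the actual temperature and viscosity.

Then I'll collect sixty 10-second runs with a fixed rejection rule, such as peak counts exceeding the median run's peak by five median absolute deviations, and report both filtered and unfiltered fits. If five minutes at 2,000 g removes the bursts and wave, that supports aggregates, though buoyant ones may survive.

If FCS stays high, I'll report same-day DLS and NTA as the size and use FCS for relative changes, with a time-zero baseline in serum.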